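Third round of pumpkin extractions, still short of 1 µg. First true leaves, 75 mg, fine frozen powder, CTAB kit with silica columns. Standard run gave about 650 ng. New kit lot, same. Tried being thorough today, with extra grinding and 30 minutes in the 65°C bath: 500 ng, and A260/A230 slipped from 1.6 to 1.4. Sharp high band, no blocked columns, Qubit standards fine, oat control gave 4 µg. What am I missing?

My best bet is the 65°C bath. Cucurbit polysaccharides and sap can reduce DNA recovery without blocking a column. Heating may release more of them, which would fit today's lower yield and purity. Your controls and sharp band argue against bad reagents or degradation.

Lyse for 10 minutes at about 25°C, inverting two or three times, then continue as usual. Avoid a cold bench, where CTAB can precipitate. With Norgen's Plant/Fungi kit, that could well get you past 1 µg. Other CTAB kits may differ, so check against 65°C on a few split powders. Keep heating the oat.

If you're still short, 75 mg may be too much. Run 20, 40 and 75 mg from the same powder, each in the full buffer volume with the standard lysis time. Leave out the midribs, spin the lysate hard for 5 minutes and avoid any slimy layer. Match the binding solution to the volume you recover, then elute twice with 50 µL of buffer warmed to 65°C, waiting 5 minutes each time.

If yield per milligram and A260/A230 rise as input falls, it's overload, so pool small preps or scale up the buffers. If yield simply tracks mass, the leaves may just contain little DNA, as pumpkin's genome is far smaller than oat's. Switch to the newest, still unexpanded leaves, which have more nuclei per milligram.

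Failing that, take 200 mg through 1 mL or more of conventional CTAB, with chloroform extraction and isopropanol precipitation. You may already have enough, though. If your three extracts are from the same plant or can be combined, pooling and bead cleanup should leave over 1 µg.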